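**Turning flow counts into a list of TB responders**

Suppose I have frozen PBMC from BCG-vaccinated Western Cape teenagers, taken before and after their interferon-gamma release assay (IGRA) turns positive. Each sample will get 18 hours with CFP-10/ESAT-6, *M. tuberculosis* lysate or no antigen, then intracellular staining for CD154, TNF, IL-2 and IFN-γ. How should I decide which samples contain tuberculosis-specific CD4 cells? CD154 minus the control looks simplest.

In samples like yours, the three cytokines go from barely detectable to significantly higher with IGRA conversion, whereas control-subtracted CD154 is already present in more than half beforehand and shows no significant gain. Your shortcut would therefore label many teenagers positive at both visits. Non-specific staining is one candidate explanation, and real cells with little cytokine output are another.

Build a single CD4 gate for IFN-γ or TNF or IL-2. Run the stimulated and control counts through the Bayesian mixture model MIMOSA, and demand both a false discovery rate no greater than 0.01 and at least a threefold ratio. If the control were 0.02%, you would need 0.06% as well as significance. Expect to miss about one in three recent converters.

Use the CFP-10/ESAT-6 well for this. Lysate shares antigens with BCG and environmental mycobacteria, so most such teenagers respond to it even when IGRA-negative.

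Not every lab sees the same CD154 pattern, so check whether it discriminates between your IGRA-negative and IGRA-positive samples. Pending that, mark CD154-only responses as unconfirmed in specificity and build your list from the cytokine gate.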